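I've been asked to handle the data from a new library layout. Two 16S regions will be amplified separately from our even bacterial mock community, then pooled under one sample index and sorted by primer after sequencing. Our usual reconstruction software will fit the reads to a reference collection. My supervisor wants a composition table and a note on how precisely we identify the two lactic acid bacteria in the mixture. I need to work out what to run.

Sharing an index changes the bookkeeping, but I will still be reconstructing a mock community from two regions. For the composition table, the joint run is the right choice. It lowers average ambiguity and does at least as well as each species' worse region.

The note needs more. In this kind of reconstruction, roughly four species in ten end up less well resolved than they are by their better region alone. The software fits read counts instead of keeping only the candidates common to both regions. If I look at just the joint output, I cannot tell whether either of my two species has lost resolution. Finding out takes two extra computational runs and no more sequencing.

First, I'll sort the reads by primer and fix one reference collection and one set of filters. Then I'll reconstruct the first region, the second region and the pair, using those same reads throughout. That way the regions included are the only thing that differs.

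Next, in each output, I'll merge the reconstructed groups by species, discard species totaling less than 0.1%, and renormalize the remainder. Merging has to come first because a species may be spread over several small groups.

For each of my two targets, I'll collect the candidate sequences from every one of its groups and scale their weights p to sum to one. I'll calculate H = −Σ p ln p and take exp(H) as the ambiguity. Four equally weighted candidates would give four, while one dominant candidate would give nearly one. This measures how concentrated the list is and says nothing about whether it is right.

Finally, I'll compare each joint value with the lower single-region value. A tie or a lower joint value means I keep the joint list. A higher one means I keep both lists until Sanger sequencing settles the identity. My supervisor will get the joint composition table and a two-row table showing all three ambiguities for each lactic acid bacterium.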